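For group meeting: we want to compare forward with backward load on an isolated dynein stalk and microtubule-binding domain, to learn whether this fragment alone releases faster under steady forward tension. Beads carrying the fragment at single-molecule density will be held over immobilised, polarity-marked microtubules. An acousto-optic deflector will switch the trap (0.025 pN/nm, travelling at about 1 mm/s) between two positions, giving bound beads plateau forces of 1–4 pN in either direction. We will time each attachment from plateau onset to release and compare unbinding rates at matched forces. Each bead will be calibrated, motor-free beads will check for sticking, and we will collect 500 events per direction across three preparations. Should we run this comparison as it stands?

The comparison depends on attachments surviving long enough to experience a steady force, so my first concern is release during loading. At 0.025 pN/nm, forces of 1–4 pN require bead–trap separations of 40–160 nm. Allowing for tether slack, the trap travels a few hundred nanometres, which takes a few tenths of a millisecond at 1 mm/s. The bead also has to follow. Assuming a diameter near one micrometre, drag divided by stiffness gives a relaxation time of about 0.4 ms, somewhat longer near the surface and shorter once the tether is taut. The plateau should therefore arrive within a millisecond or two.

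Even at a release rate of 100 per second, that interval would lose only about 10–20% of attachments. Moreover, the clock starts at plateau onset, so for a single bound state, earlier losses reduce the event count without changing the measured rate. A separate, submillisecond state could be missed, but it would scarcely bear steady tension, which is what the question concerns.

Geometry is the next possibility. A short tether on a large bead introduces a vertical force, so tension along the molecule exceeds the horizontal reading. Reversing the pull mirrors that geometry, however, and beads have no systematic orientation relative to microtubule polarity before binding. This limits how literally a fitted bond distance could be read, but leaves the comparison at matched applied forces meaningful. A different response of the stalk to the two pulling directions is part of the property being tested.

That response must belong to steady tension, however, and every attachment here receives a jolt first. The issue is whether lifetime depends only on the plateau or also on the approach to it. The stated stiffness and speed allow loading at up to 25,000 pN/s. Even cushioned by the bead, this might alter how an angled stalk sits on the microtubule, more in one direction than the other. Since every event uses the same trap speed, the design cannot separate such an effect from true sensitivity to sustained load, and discarding early releases would not restore an altered bond.

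Whether the concern is real is an empirical matter that the stated numbers cannot settle. Measurements on this construct suggest that rapid switching can produce faster forward release that disappears when force builds slowly. Support is limited and the cause unproven, but it bears directly on the intended claim.

I recommend against running the jumps alone. Make the main measurement with a fixed trap and a stage moving at 225 nm/s, which nominally takes about 0.7 seconds to reach 4 pN. Count only attachments formed at zero load, and use the force slope measured before rupture when calculating unbinding rates. An asymmetry seen only after jumps should not be attributed to steady forward tension.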